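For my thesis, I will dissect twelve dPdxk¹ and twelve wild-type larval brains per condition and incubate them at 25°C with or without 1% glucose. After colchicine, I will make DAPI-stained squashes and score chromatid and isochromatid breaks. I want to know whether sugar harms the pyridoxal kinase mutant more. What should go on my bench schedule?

Schedule extra brains from all four groups for tubulin immunostaining, and count the mitotic cells with spindles. Matching the colchicine dose is insufficient, since about two fifths of dividing cells in your glucose-treated mutants will retain them.

Where you find survivors, repeat with 1.7 mM tyrosine in every dish from the beginning, which cuts resistance roughly in half. Keep pyridoxal phosphate for a rescue dish only, as it improves arrest but also suppresses your breaks. Finally, score brains with and without tyrosine, and keep the supplement if breakage is similar.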